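**Testing whether LC3 recruitment requires lipidation**

In HeLa cells infected with poliovirus, dengue or Zika virus, non-lipidatable GFP–LC3–G120A forms very few puncta in the wild-type background. Yet both it and normal GFP–LC3 form puncta in infected ATG5 knockouts, which cannot lipidate LC3. Comparing the reporters only in wild-type cells would therefore lead you to conclude, wrongly, that these puncta cannot form without lipidation.

One possible explanation is that endogenous lipidated LC3 outcompetes the mutant. Alternatively, losing ATG5 may create places for it to collect. Knockouts form unusual large vesicles during poliovirus infection. They also accumulate p62, which binds G120A, although poliovirus destroys p62. Endogenous unlipidated LC3-I stays in the membrane fraction of poliovirus-infected wild-type cells too, supporting recruitment beyond knockouts.

Wild-type cells alone are enough for ordinary starvation, where knockouts reveal no hidden recruitment, or when you have already confirmed G120A on the target membranes in wild-type cells.

With these three viruses in HeLa cells, expect the discrepancy and include knockouts from the start. It is not established for other cell types, pathogens or chemical stimuli, so there, begin with a check. One way is to extract stimulated and unstimulated wild-type cells with saponin, then blot the retained material for endogenous LC3 and a membrane loading control. If retained LC3-I rises, distrust a diffuse G120A result and move to knockouts. If only lipidated LC3-II rises, the result is consistent with lipidation dependence, but claiming a strict requirement still takes a knockout.

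Set up the comparison as follows.

1. Confirm that your ATG5 knockout lacks LC3-II even after chloroquine, for example at 50 μM.
2. Express each reporter separately, at matched levels, in knockout and parental cells.
3. Give each combination a mock treatment, your stimulus or two hours of starvation. Starvation should induce puncta only with normal GFP–LC3 in parental cells.
4. Count puncta per cell and subtract each combination's own mock baseline.
5. Co-stain for p62 and a target-membrane marker to distinguish recruitment from aggregation.

If both reporters are recruited to the target membranes in knockouts, lipidation is dispensable there, and increased LC3-I retention in parental cells supports the same conclusion for normal cells. If only normal GFP–LC3 in parental cells responds, and the target membranes still form in knockouts, the result supports a requirement.

Before concluding that an unfamiliar stimulus needs lipidation to recruit LC3, test both reporters in ATG5 knockouts alongside their parental cells.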